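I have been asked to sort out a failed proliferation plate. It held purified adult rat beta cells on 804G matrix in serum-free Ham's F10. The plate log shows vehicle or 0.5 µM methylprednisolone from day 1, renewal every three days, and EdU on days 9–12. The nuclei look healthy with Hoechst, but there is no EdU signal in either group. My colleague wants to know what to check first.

Could the cells have been too old to respond? That is a concern when the steroid is first added late, because these cultures can lose responsiveness by day 6 and still look healthy. This plate was treated continuously from day 1, so the schedule is sound and ordinary troubleshooting applies. Since even the vehicle wells are blank, I will start with detection, staining a known EdU-labeled sample with our reagents and confirming that EdU went into the medium. After that, I will check the steroid dilution and the glucose concentration.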